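Flat optical density in a wood hydrolysate culture looks like no growth, but that may be wrong. Bacteria can lighten the brown liquid, probably by degrading its components, and the fading offsets their turbidity. An uninoculated blank misses this, so each culture needs its own supernatant reading. My takeaway is that a blank corrects only what it shares with the sample.

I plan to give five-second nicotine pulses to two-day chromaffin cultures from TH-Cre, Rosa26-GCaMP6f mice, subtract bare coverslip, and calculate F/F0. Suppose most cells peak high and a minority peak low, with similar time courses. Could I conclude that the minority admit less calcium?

My blank also lacks something, the cell itself, and light it misses gets counted as indicator. Bare coverslip corresponds to uninoculated medium, and autofluorescence to the colour. Here the background needn't change: merely sitting in F0, it probably flattens the ratios of poorly labelled cells, mimicking reduced entry.

So I couldn't conclude that. TH-Cre expression is patchy even from Rosa26, and F/F0 fails to cancel it in barely fluorescent cells, whose ratios run about sevenfold lower with normal kinetics. I'll plot peaks against resting brightness, stain for GFP and tyrosine hydroxylase, and report dim and bright cells separately. For the next cross, I'll consider the more uniform Sox10-Cre.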